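Why do disease genes seem so special in maps of protein interactions? Partly because they come from particular biological functions, which occupy unusual network positions anyway. Comparing them with random genes usually exaggerates their distinctiveness. Any score fed by an extra trait can mislead like this when the groups carry that trait unequally.

**Exercise.**

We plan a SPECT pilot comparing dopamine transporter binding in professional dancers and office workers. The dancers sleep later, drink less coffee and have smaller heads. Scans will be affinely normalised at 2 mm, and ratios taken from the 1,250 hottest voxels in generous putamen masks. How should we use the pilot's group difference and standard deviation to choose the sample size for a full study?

**Solution.** Both inputs come from a score that depends on anatomy, which is unevenly shared between the groups. Such a dependence shifts means as well as adding scatter, and extra recruits cannot remove the shift. Like function among the genes, head size supplies a difference of its own. Normalisation overenlarges the dancers' striata, so the fixed count keeps only their hottest tissue. You could power a study to confirm an artefact.

The genes need matched controls, but here you can repair much of the score itself. Because striatal volume varies as intracranial volume^0.4, the count should vary as DET^0.6, with DET the native-to-template affine determinant. Analyse the pilot using round(1250 × DET^0.6) voxels per side, and adjust the group difference for any remaining DET trend. Calculate the sample size from those values, and specify the same analysis for the full study.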